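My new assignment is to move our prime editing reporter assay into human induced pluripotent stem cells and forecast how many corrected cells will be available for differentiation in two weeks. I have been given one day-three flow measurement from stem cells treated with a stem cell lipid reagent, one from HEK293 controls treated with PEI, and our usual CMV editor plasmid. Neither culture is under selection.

First I need a separate time course for each line, sampled at three-day intervals until flat, with retention calculated as the last fraction over the first. I expect the HEK293 control to slip after 72 hours even with a neutral, heritable edit, probably because PEI delivery injures the very cells it edits. I cannot apply that loss to stem cells, which may hold steady with lipid delivery. Neither expectation rests on much evidence.

If either line declines, I'll sort it, allow recovery, and pair positives in equal numbers with negatives and with parental cells. Twelve days without drift would argue against a growth cost of the edit.

For the stem cells, I'll also vary seeding density, which can strongly affect editing, and compare cultures with and without selection for the reporter's marker to uncover silencing.

If gentle delivery yields too little, my fallback is continuously selected piggyBac carrying the guide and editor-P2A-puromycin resistance. I'll swap in CAG, as integrated CMV can work poorly. Low editing a week into selection means checking editor expression before ordering guides.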